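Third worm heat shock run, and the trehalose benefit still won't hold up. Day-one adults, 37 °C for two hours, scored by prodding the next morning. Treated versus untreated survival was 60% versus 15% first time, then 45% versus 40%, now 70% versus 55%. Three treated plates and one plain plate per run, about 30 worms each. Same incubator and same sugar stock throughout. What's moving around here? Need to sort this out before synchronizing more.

My best bet is the heat dose each plate actually receives, made worse by having only one control plate. Your controls range from 15% to 55%, and the big first result rests on four or five survivors. Trehalose came out ahead each time, so a modest benefit is plausible, but I wouldn't expect 45 points again.

I'd tackle these in order:

- Plates warm unevenly in air. Stacking, shelf position and agar depth all change the time spent at 37 °C, and survival is very sensitive to that. Pour equal volumes, start all plates at the same temperature, and submerge them, well sealed, in a circulating water bath. Failing that, use one layer on a prewarmed metal slab with the door kept shut.
- The worms may differ between runs. Heat resistance changes quickly around the start of egg laying, so shock at a fixed time after picking L4s, with constant rearing temperature and no recent starvation.
- Exposure may vary even with one stock, because live E. coli consume trehalose. Match plate and lawn ages, and try killed bacteria in both groups if the benefit still wanders.

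Before synchronizing, look at the three treated plates within each run. With 30 worms, gaps of 15 to 20 points are ordinary sampling noise. Much larger gaps suggest uneven heating, while plates that agree but shift together suggest a difference between days. Then put a thermocouple in dummy plates at your usual positions and compare their warming times.

Use the next batch to try 60, 90, 120 and 150 minutes on untreated worms, since a bath heats much faster, and choose the time giving 30 to 50% survival. Then run five plates per group on three separate days, with positions randomized. Score blind at 24 hours, record missing worms separately, and compare groups within each run using plates as replicates. If the gap stays at only a few points, test other trehalose concentrations before repeating this one.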